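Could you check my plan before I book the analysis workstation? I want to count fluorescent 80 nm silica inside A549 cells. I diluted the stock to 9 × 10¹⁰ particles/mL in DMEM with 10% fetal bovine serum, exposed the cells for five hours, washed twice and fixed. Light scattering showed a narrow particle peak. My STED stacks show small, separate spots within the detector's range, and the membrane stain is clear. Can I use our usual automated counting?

Go ahead with your usual counting. Deconvolve the stacks, apply Otsu thresholds, split neighbouring signals by watershed, and keep objects lying entirely inside the filled membrane outline.

A good light scattering result can mislead when cells are exposed without serum, because silica may then form micrometre-sized clumps on membranes that saturate the detector and cannot be split. Your exposure medium contained serum, and the separate spots on your cells confirm good dispersion, so nothing needs repeating. Report objects per cell, since a spot may occasionally hold more than one particle.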